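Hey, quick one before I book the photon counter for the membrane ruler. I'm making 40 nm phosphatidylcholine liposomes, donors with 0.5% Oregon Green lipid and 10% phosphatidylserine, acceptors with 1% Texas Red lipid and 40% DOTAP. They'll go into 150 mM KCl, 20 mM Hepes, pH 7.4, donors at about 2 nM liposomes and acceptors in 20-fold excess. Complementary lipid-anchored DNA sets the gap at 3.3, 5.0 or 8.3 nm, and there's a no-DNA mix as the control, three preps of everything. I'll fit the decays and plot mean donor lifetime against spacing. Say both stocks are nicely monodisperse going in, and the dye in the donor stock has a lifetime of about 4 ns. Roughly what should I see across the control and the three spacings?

On paper, you'd get about 4 ns in the control, the shortest lifetime at 3.3 nm, and a recovery towards 4 ns at 8.3 nm, since this pair has a Förster radius of roughly 5 to 6 nm. Free acceptors at 40 nM are hundreds of nanometres apart, far too distant to quench anything.

That requires the liposomes to stay apart unless tethered, though, and yours are oppositely charged. The salt shortens the attraction's range to about a nanometre, but 40% DOTAP against 10% phosphatidylserine should still stick on contact. At these concentrations, each donor meets acceptors many times a second, and the excess lets it collect several. Some may go on to exchange lipids or fuse, quenching further. DOTAP will also bind the DNA, so the duplexes are likely to lie against the membrane and add bridges instead of holding a defined gap. Monodisperse stocks won't warn you, because each contains only one sign of charge.

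Before booking, I'd replace the DOTAP with phosphatidylcholine plus about 10% phosphatidylserine, then check that the no-DNA mix keeps the donor-only lifetime and shows no size increase by light scattering.

With the present recipe, I expect sticking to win. The control should already fall well below 4 ns, probably with a multiexponential decay, and all three spacings should be similarly shortened, with little dependable trend. The exact values will reflect clustering and lipid mixing, so you won't have a ruler.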